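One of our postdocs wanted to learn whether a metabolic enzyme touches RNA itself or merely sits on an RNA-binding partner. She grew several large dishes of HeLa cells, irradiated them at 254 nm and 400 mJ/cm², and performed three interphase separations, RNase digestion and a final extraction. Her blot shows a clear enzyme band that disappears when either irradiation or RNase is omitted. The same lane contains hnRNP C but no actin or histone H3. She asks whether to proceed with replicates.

A hasty review would reject this preparation for its low-yield crosslinker and request formaldehyde, which would make the answer less clear. Poor UV recovery is a problem when someone is discovering binders from scarce cells or feeding a second enrichment. In those cases, 10 minutes in 0.1% formaldehyde supplies much more protein.

Her question, however, is whether one readily detected enzyme contacts RNA directly. Formaldehyde can tie that enzyme to its partner and carry both into the interphase, so a stronger band would fit either explanation. UV links protein to RNA at points of direct contact, which is the distinction she needs.

She should proceed as planned, using independent cultures, the same dose and equal fractions in every lane. Each replicate should retain the unirradiated and undigested controls along with the three markers. If the pattern holds, she can report evidence of direct RNA binding. She should not read band intensity as the share of enzyme that is bound, because UV captures only part of it.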